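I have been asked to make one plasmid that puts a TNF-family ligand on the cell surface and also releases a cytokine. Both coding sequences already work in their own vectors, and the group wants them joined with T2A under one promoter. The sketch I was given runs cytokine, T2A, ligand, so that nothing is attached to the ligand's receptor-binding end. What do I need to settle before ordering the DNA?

This ligand is a type II membrane protein, and the sketch puts it behind a secreted one. That position can nearly abolish surface display while secretion looks normal, a far greater risk than a T2A remnant on the binding end. I will default to full-length ligand first, without a stop codon or added signal peptide, then T2A, then the cytokine with its own signal peptide. The evidence covers only 4-1BBL with IL-12, so I will build the reverse too and check both by intact-cell flow cytometry and supernatant ELISA.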